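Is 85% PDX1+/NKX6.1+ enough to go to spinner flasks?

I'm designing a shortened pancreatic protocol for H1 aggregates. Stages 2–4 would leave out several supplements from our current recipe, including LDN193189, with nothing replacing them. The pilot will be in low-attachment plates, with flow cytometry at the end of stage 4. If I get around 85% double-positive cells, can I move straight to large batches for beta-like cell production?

No, take the pilot through endocrine induction first. Dropping LDN193189 removes your BMP inhibition. There is at least one protocol without it whose abundant NKX6.1+ progenitors express the intestinal factor CDX2 and make very few C-peptide+ cells. Your two antibodies would pass those cells, and you could lose a whole spinner run.

Here is how to set up the pilot.

First, dissociate aggregates at the end of stage 4 and stain for PDX1, NKX6.1 and CDX2 in one tube. Use definitive endoderm as the negative control.

Second, gate on PDX1+/NKX6.1+ events and divide the CDX2+ count inside that gate by the gate's total. Don't use ungated CDX2, because a perfectly productive culture can have CDX2+ cells that are largely NKX6.1-negative.

Third, put a sister well into your own induction medium and score NEUROD1 and NKX2.2 three days later. Nobody has established how much co-expression is too much, so you need this to interpret the stain. Let another well finish induction, and count its C-peptide+/NKX6.1+ cells.

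Fourth, if induction is poor and co-expression is high, add Noggin at 50 ng/mL from the end of definitive endoderm through all of stages 2–4. In the protocol with the known problem, this preserves the progenitor markers, brings CDX2 down, and gives more endocrine progenitors and more C-peptide+/NKX6.1+ cells. Don't bank on complete recovery. Run your shortened recipe without Noggin at the same time, as stage 2 Noggin reduces progenitor formation with some lines and protocols.

Don't try to economize by restoring LDN193189 for stage 2 only. At 100 nM in the affected protocol, that lowers CDX2 with no gain in endocrine output, so a cleaner stain cannot settle the matter. If you see poor induction with low co-expression, troubleshoot the induction recipe first.

Finally, compare C-peptide+/NKX6.1+ cells obtained per input cell, and move to spinners with the simplest version that delivers the yield you need.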